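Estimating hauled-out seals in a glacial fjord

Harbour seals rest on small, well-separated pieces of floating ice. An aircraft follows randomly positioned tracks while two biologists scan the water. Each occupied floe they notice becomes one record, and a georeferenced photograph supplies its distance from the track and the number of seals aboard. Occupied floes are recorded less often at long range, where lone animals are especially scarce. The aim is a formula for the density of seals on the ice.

These records arise in two stages: seals distribute themselves among floes, and observers then notice some of those floes. In certain surveys there is a third stage, in which observers decide which scattered groups belong together. If they separate close groups and pool remote ones, sightings become fewer and larger with distance even when nothing is missed. Flat animal totals across distance bands would then support a strip estimate. Here the edge of the floe defines the group and a photograph fixes its count. The third stage is absent, so the conventional derivation holds.

First, take tracks of combined length L and keep records within distance w on either side. The area covered is 2wL. Because tracks were positioned randomly, floes with any given number of seals are equally likely to lie at any distance from 0 to w.

Second, let g(x, s) be the chance of noticing a floe carrying s seals at distance x, with g(0, s) = 1. Averaging over distance gives

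p(s) = (1/w) ∫ g(x, s) dx, integrated from 0 to w.

Third, the recorded distances for size s have probability density g(x, s)/[w p(s)]. Maximize the product of these terms across records to estimate g. A common choice is g = exp(−x²/(2σ²)), with log σ = a + b log s, which lets crowded floes remain visible farther out. Compare alternatives by AIC, including observer and glare effects, and check them against the distance histogram.

Fourth, a floe enters the data with probability p(s), so weighting its count by 1/p(s) recovers its true contribution on average. Therefore

D = Σ[s/p(s)]/(2wL).

Finally, resample entire tracks and refit to get an interval. The result describes seals on ice and relies on certain detection at the track. Extending it to the whole population requires a separate estimate of the fraction hauled out.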